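Skimming, I would have taken the mouse line Aldh1l1-CreERT2 to delete genes only in astrocytes, the support cells of the brain. But Schwann cells around tongue nerves also make Aldh1l1, and can lose the targeted protein too. Their effects could then be credited to astrocytes.

My other reading concerned the worm rab-3 promoter, used to restrict gene silencing to neurons. It can switch on in the aging gut, so a "neuronal" lifespan effect may be intestinal. Both labels were trusted beyond where they had been checked.

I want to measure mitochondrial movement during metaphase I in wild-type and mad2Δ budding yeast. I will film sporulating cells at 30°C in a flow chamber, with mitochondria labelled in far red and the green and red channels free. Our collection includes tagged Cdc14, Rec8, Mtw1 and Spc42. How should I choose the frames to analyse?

Whatever signal closes my window will define a stage, in a mutant where its reputation may not apply. A signal that also appears in another state files that state under the wrong name. Cdc14 leaving the nucleolus, the customary sign of anaphase I, is my driver line, and the deletion is my unexamined tissue. It could close the window before it had opened, costing me mutant cells.

The analogy only raises the doubt. The known fact, still unexplained, is that mad2Δ and mad1Δ cells, unlike mad3Δ, often release Cdc14 before their kinetochores split at metaphase I. I will therefore use Mtw1-tdTomato and Rec8-GFP, taking frames from splitting to the first abrupt, sustained loss of bulk Rec8. Since mad2Δ reaches metaphase slowly but leaves it quickly, I will time the preceding interval, from kinetochore reclustering to splitting, separately.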